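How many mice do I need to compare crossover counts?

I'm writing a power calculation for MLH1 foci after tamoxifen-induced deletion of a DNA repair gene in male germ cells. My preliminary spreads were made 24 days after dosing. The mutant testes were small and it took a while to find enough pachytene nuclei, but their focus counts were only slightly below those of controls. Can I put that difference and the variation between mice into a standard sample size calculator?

Best answer: First check whether the nuclei you scored lacked the protein. Small testes and scarce pachytene cells suggest that you may have counted the survivors that never deleted the gene. Adding mice would just measure those cells more precisely.

Spermatocytes need not divide to lose a protein, and depletion can happen in days. If they then die while deficient precursors stall, the knockout population soon disappears.

Stain spare slides for your protein, then run a pilot at 0, 2, 4, 6 and 8 days after dosing, including tamoxifen-treated controls. Use staged sections to count mid-to-late pachytene cells per tubule, because spreads cannot reveal absolute losses. Multiply by the protein-negative fraction to see how much usable material each day offers. Pick the earliest day with mostly negative cells and roughly normal counts. The date depends on the gene, so don't borrow someone else's.

Repeat your MLH1 counts on that day in nuclei confirmed to be negative. Put that difference, and the standard deviation of the per-mouse means, into your calculator.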